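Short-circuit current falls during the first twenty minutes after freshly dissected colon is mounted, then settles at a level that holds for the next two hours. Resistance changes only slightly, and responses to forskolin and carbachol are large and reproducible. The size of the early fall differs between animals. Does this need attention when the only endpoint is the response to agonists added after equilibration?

No, this is normal equilibration. Dissection and mounting release prostaglandins and stimulate enteric nerves, causing secretion that fades as the tissue recovers. Its size varies with the animal and the handling. A stable plateau, steady resistance and strong agonist responses indicate healthy tissue.

Allow a consistent 30 minutes or so, and confirm that the trace has been flat for five to ten minutes before adding anything. Express each response as the change from the current immediately before that addition, in µA/cm². Keep agonist order and timing fixed, since forskolin potentiates carbachol, and report baseline current and resistance for each group.

There is no need to add indomethacin or tetrodotoxin unless you specifically want to remove the prostaglandin or neural contribution. Both can alter the responses you are measuring.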